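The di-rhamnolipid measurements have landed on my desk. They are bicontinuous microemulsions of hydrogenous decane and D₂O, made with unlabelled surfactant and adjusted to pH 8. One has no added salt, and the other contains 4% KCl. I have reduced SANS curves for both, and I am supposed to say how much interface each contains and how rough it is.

These sugar heads may scatter additionally at high q, so fitting I = Kq⁻⁴exp(−q²t²) risks low roughness and high area. The charged, salt-free sample may lack a Porod region altogether.

I'll plot q⁴exp(q²t²)I, varying background and t plausibly. If a shoulder survives, I'll withhold t and S/V without trimming the window or borrowing the salted sample's area. A plateau earns only apparent values. I'll also compare S/V with 14φ(1−φ)/d, using oil fraction φ and the Teubner–Strey period d, because a clear excess suggests inflation. Either way, I can report d.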